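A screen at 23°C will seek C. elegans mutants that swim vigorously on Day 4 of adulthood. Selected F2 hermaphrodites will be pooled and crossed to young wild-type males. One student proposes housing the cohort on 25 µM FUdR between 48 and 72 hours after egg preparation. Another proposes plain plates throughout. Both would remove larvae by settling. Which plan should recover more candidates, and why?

Model answer. The screen demands reproduction from old individuals, so its yield is limited by their remaining fertility. In such designs it is natural to exclude anything that blocks reproduction. However, what a treatment does while present does not establish what happens days after its removal, and excluding it can have a cost.

Here the second student avoids FUdR but risks smaller broods from the selected swimmers, so that real mutations may never reach the next round.

The first plan is preferable. Transient FUdR can raise the progeny of Day 4 hermaphrodites above that obtained by mating alone. This is an observation with limited support and no established mechanism. The students should measure the gain in wild type, comparing pulsed and untreated animals with and without males. They should then apply the pulse, wash onto seeded, drug-free plates promptly at 72 hours, select without azide at 144 hours, and mate with Day 1 males.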